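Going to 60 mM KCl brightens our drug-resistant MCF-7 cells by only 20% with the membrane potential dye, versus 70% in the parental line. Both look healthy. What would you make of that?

My first suspicion is that the resistant cells are pumping out the dye. Many resistant MCF-7 lines overexpress P-glycoprotein, BCRP or MRP1, and efflux can blunt the response without any difference in voltage. This is especially likely with cationic dyes such as rhodamines and carbocyanines, and less certain with anionic oxonols. Since yours brightens on depolarisation, it may well be an oxonol or FLIPR dye, in which case a more depolarised resting potential is at least as likely, as it leaves less room for potassium to act.

Start by comparing raw, background-subtracted baselines at matched cell density. With an oxonol, resistant cells that start brighter and finish near the parental level are probably already depolarised. Cells that are dimmer throughout suggest poor dye accumulation. The third possibility is that their membrane is less dominated by potassium conductance, so it follows external potassium weakly.

For the next run, give both lines 5, 15, 30, 60 and 120 mM potassium, replacing sodium to keep osmolarity constant, and finish with 2 to 5 µM gramicidin to bring them near 0 mV. If gramicidin gives a large further rise only in the resistant cells, low potassium conductance is likely. If they begin close to their gramicidin level, they are either depolarised or reporting poorly.

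To separate those, repeat with an inhibitor of the relevant pump, added 20 to 30 minutes before the dye. Use about 100 nM tariquidar for P-glycoprotein or 1 µM Ko143 for BCRP, and treat the parental cells too. Recovery only in the resistant line points to efflux. Avoid verapamil, which also blocks potassium channels.

If you maintain the cells in doxorubicin or mitoxantrone, grow them without it for a week and check unstained wells, because retained fluorescent drug can inflate the baseline and shrink the percentage change. Before reporting a voltage difference, calibrate each line separately or confirm it by patching about ten cells of each. A Nernst calibration from the steps above 10 mM only holds if potassium dominates the potential, so patch if either line seems to follow potassium weakly, as its voltage changes would be overestimated.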